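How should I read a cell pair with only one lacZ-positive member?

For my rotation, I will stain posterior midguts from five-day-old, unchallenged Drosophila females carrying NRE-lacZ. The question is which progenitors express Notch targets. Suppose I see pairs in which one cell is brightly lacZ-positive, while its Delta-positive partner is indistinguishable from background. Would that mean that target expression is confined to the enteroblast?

Such pairs are commonly read as "Notch on, Notch off", but that asks more of NRE-lacZ than it can deliver. Stem cells in these guts express E(spl)mα, mβ and m3 in a Notch-dependent way, even though this reporter leaves them blank.

Repeat the stain with E(spl)mβ-lacZ. Expect bright enteroblasts and much fainter stem cells. Since both now carry β-galactosidase, you will need Delta to pick out the stem cells. Compare them with reporter-free guts imaged at the same settings, and look beyond your pairs to stem cells with no bright neighbour, where spillover cannot explain the signal.

Then check that Notch RNAi removes the faint staining. Anything that survives effective knockdown should not be read as Notch activity. Knockdown also produces stem-cell-like tumours, so the control cells differ from normal ones in state and neighbours.

The faint signal might reflect steady low activity or earlier pulses preserved by long-lived β-galactosidase. If knockdown removes it, report "Notch-dependent expression in stem cells", which is correct in either case.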